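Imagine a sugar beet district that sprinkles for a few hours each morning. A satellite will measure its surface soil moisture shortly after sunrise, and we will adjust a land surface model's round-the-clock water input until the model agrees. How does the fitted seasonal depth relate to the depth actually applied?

Readings reflect both amount and timing. Let depth I give mean overpass moisture P when pulsed and C when continuous. A second continuous depth gives the slope S = Δmoisture/Δirrigation. Assuming near-linearity, fitting requires C + S(fitted depth − I) = P, so the error is (P − C)/S.

For morning watering in Nebraska VIC simulations observed at 6 a.m., this is about half of I, despite excellent weekly correlation. Labs' results differ, so make those three runs for the beets. If the error is tolerable, keep the continuous input. Otherwise, fit using the district's actual sprinkling hours.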